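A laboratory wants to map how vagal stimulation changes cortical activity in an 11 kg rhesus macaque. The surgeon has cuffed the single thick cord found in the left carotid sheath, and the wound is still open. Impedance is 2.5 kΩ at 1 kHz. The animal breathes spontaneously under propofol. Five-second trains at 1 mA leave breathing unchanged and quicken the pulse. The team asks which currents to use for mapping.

**1. Why is it too early to choose mapping currents?**

The cord may include the sympathetic trunk, which can share a covering with the rhesus vagus. Cortical effects would then be credited to one nerve when two were stimulated. Normal impedance says nothing about this. The faster pulse is a thinly documented clue that warrants direct inspection.

**2. What should the surgeon do now?**

Remove the coils and search the entire exposure under magnification. Free the trunk if it is distinct. If it is fused, gently open the common epineurium and divide the nerves from each other without injuring fascicles. Replace both contacts and the anchor around the vagus alone.

**3. What would a satisfactory retest show?**

Respiratory change, calculated as 100 × (rate − baseline) / baseline, should repeatedly fall below −20%, with heart rate nearly steady. Slowing takes about 15 seconds, so use 30-second trains flanked by rests at least as long. Work upward from 0.2 mA with biphasic pulses at 30 Hz and 100 µs per phase. Passing supports placement without proving purely vagal stimulation.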